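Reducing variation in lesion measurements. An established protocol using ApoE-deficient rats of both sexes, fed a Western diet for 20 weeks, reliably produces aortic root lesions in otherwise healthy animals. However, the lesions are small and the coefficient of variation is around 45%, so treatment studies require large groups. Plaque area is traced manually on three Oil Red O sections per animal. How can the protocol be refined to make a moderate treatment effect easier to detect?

I would start with more sections at anatomically matched levels, because root lesion area changes steeply along the valve and three sections can easily misrepresent it. Embed the heart with the root perpendicular to the blade, define zero as the first section showing all three cusps, and collect serial 10 µm cryosections. Measure eight to ten levels, about 100 to 150 µm apart, and use the area under the lesion area versus distance curve as each animal's single result. Keep adjacent sections as replacements for torn ones.

Next, account for sex, since pooling sexes with different means inflates the CV. Randomize within sex, balancing litter and cholesterol after two to three weeks on diet, and spread treatments across cages. Include sex and pretreatment cholesterol in the analysis, account for cage, and log-transform areas if they are skewed.

Then standardize the measurement. Stain in batches containing every group, fix the imaging settings, and trace blinded using the internal elastic lamina as the boundary. A fixed color threshold in QuPath or ImageJ gives a useful second measure, although it reports lipid rather than total plaque.

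Before committing, have two readers retrace existing slides from about ten animals, and densely section any spare roots. Disagreement between readers calls for better tracing rules, while large differences between levels call for more sections. If variation between animals dominates, extra sections will help little.

In that case, pilot 26 to 28 weeks of feeding, which should enlarge lesions but may not reduce the CV. En face aortic staining is a useful secondary endpoint if there is enough disease outside the root. I would avoid adding cholate, since liver injury complicates interpretation, and a rich Paigen diet (about 21% fat, 1.25% cholesterol, 0.5% cholic acid) can kill ApoE knockout rats within two weeks, apparently from pulmonary edema. Tolerance varies between labs, so check survival on any harsher diet in a few closely watched knockouts for at least four weeks first.

For a 30% reduction at 80% power and two-sided alpha of 0.05, assuming equal standard deviations, you need about 37 animals per group at a CV of 45%, 23 at 35%, and 17 at 30%.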